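An empty receiver in a microneedle skin test invites the conclusion that the drug cannot cross. Yet a loosely weighted array can lift out under its liquid reservoir. Deprived of water from the skin, the hydrogel needles never swell and deliver nothing.

Printed gene-delivery islands can mislead too. Rinsing around the time of seeding can mix constructs between neighbours, possibly by dislodging vector or weakly attached cells. Each readout depends on something remaining where it was put.

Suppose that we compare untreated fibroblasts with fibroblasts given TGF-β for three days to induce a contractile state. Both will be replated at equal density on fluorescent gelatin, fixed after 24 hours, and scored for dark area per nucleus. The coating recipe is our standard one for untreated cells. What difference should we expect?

Gelatin is what must stay put here, and stronger cells could shift it much as liquid shifts the array. Treated cultures might therefore score higher without digesting more. This is a suspicion for fibroblasts, but Pyk2 knockdown in primary glioblastoma cells can produce tears in gelatin that tolerates controls, probably by increasing traction. We cannot clamp the coating or skip the force, so identify tears before thresholding.

1. View raw gelatin alongside phalloidin in every condition.
2. Working blind, outline sharp gaps next to bright or wrinkled gelatin.
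3. Check uncertain gaps by repeating with the metalloprotease inhibitor GM6001. Tears should persist while digestion largely disappears.
4. Exclude tears and folds from background estimation and thresholding, and count nuclei in the same retained regions.
5. Report digestion, torn area and excluded cells separately, or call the condition unquantifiable if the gaps cannot be distinguished.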